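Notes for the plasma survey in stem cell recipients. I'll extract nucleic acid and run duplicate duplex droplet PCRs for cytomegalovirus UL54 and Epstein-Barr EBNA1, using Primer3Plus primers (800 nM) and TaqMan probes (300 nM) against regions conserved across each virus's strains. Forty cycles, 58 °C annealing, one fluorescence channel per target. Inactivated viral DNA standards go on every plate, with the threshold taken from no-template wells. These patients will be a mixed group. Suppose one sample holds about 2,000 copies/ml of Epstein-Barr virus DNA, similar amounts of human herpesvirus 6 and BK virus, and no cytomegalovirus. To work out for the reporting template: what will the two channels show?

A droplet turns positive only when two primers bind close together in the right orientation and the probe binds between them and is cleaved. That takes three sequence matches, totalling roughly 60 bases. Could HHV-6 or BK virus supply them? HHV-6 is the closest candidate, being a betaherpesvirus with a polymerase gene related to UL54, but the nucleotide sequences have diverged far too much to expect all three CMV oligos to work at 58 °C. Conservation among CMV strains doesn't imply conservation between species. HHV-6 has no EBNA1 gene, and BK, a polyomavirus, has neither target. At these loads, each contributes only a few molecules to tens of molecules per well, so there is no large excess to favour mispriming.

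The EBV channel will show a small, distinct cluster of positive droplets in both duplicates, corresponding to about 2,000 copies/ml, subject to extraction recovery and counting error. The CMV channel will match the no-template wells. The template entry is "EBV DNA detected, approximately 2,000 copies/ml; CMV DNA not detected."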